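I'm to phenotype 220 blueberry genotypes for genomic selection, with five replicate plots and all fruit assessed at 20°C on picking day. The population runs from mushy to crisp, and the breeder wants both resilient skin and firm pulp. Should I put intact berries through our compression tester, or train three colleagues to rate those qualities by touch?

Warm fruit reading soft would be most people's first worry, but everything will be at one temperature.

What bothers me is asking one number to describe two tissues. Whenever unlike responses are merged, an unchanged part waters down a changed one, and contrary changes erase each other. Bacteria under an antibiotic can shift their spectra in opposite directions, so that their average looks almost untreated.

Here the tester presses on skin and pulp together. An allele that toughens one and softens the other might barely register, and I'd conclude that there was little to select. For blueberry that's only a suspicion.

In strawberry, though, separate hand scores can capture much more genetic signal than non-destructive compression, even if the evidence is narrow and the reason untested. So I'll train my colleagues together on two nine-point scales, taking compression readings before anyone squeezes the fruit. I'll adjust each score for date and assessor, then compare heritability and prediction of held-out genotypes. Both scores stay primary unless the tester equals them on both counts.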